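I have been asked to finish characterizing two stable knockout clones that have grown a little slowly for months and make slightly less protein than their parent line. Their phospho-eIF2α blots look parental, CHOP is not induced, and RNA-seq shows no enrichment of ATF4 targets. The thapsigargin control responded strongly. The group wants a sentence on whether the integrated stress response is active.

I can only write that the markers were unchanged. Adaptation may hide mild, chronic activation from all three, and thapsigargin only shows that large responses register.

I need to measure ATF4 translation. I'll introduce a red reporter behind ATF4's upstream open reading frames, with GFP on a separate copy of the same promoter. Using flow cytometry on four days, I'll divide each sample's median red/GFP by that day's vehicle-treated parental median. I'll call the response active if both clones reproducibly exceed 1, falling GFP doesn't explain it, and both ISRIB and restoring the gene reverse the rise.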